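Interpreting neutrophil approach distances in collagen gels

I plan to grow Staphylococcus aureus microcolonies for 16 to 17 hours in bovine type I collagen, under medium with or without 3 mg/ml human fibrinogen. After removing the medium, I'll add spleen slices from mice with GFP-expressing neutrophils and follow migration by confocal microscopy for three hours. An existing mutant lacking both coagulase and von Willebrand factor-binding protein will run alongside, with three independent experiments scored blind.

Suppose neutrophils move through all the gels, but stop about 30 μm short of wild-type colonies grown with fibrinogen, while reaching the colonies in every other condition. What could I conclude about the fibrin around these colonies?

If I imagine wrongly concluding that fibrin keeps neutrophils out, what could have fooled me? Fibrinogen alone cannot be making the gel impassable, because neutrophils reach mutant colonies grown in it. Nor are wild-type colonies inherently unapproachable, because they are reached without it. Any alternative has to depend on both fibrinogen and the clotting proteins.

One possibility is that fibrin retains leukocidins or alters their production, so that neutrophils die or stall at a distance. That would require rapid incapacitation at a fairly consistent radius, although the same strain permits direct contact without fibrinogen. Mouse neutrophils are also relatively insensitive to several staphylococcal leukocidins, and removing the medium discards some of what accumulated overnight. I think this is unlikely to dominate, and the movies should show it, since poisoned cells would round up or lose GFP, whereas obstructed cells would keep probing and moving along the boundary.

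Could fibrin instead hide the attractants? Small peptides cross 30 μm of gel in roughly seconds, and fibrin pores are far larger than they are. It would take very strong binding to suppress that signal, and I would then expect aimless wandering with occasional contacts, which does not fit cells consistently stopping short.

I would conclude that wild-type colonies use coagulase, von Willebrand factor-binding protein or both to build a fibrin barrier that excludes neutrophils over the three hours observed, most likely by physical obstruction. The 30 μm gap estimates how far the effective barrier extends, and fluorescent fibrinogen would show whether its edge coincides with the stopping line. I would need single mutants to assign the effect to either protein or to help separate the inner pseudocapsule from the outer meshwork, but the barrier conclusion stands without them.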